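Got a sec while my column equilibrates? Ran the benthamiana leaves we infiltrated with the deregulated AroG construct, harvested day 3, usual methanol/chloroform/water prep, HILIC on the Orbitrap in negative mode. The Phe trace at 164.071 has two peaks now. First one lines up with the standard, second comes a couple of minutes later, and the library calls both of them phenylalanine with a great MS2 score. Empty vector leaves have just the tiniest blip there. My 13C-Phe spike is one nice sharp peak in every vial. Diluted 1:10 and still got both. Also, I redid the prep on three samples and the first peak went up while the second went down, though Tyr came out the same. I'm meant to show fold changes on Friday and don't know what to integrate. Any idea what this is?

The second peak is very likely arogenate, the precursor of Phe, which can pile up with deregulated AroG. It loses carbon dioxide and water in the source to give the same ion as Phe, hence the great library score. It also turns into real Phe in the mild acidity of an unbuffered prep, which would explain why your repeat preps shifted signal into the first peak while Tyr stayed put. The sharp 13C-Phe peak and the dilution argue against peak splitting or overload.

While you wait, extract m/z 226.072 from your existing files and see whether it lines up with the late peak. It may be weak, so try gentler source settings if it's missing. Then split an extract, bring half to 0.1 M HCl for an hour at room temperature, neutralise it and match the dilution and salt in the other half. If it's arogenate, the late peak should vanish and Phe should rise. If it survives, suspect a Phe conjugate fragmenting in the source, and look for a heavier parent ion at that retention time.

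For Phe, integrate only the first peak, relative to your 13C spike. Integrate the second separately and call it putative arogenate. Don't add the areas, because the two compounds respond differently. Treat your current Phe fold changes as upper limits, possibly severalfold too high, since converted arogenate inflates the AroG samples far more than the controls. Your spike can't correct for that, as it only tracks losses.

For Friday, I'd re-extract leftover powder, including the empty vector controls, in one cold batch with 1% 2-amino-2-methyl-1-propanol at pH 10 replacing the water. Freeze-dry the upper phase and redissolve in 80% methanol with 1 mM NaOH to keep it alkaline. Inject the same day and run an acidified aliquot of each, using enough HCl to overcome the buffer. That gives you fold changes for free Phe and for Phe plus acid-labile precursor. If you're short of tissue or time, acidify aliquots of the existing extracts and show just that total, clearly labelled. Show the late peak as normalised areas, because a fold change over a tiny blip won't mean much.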